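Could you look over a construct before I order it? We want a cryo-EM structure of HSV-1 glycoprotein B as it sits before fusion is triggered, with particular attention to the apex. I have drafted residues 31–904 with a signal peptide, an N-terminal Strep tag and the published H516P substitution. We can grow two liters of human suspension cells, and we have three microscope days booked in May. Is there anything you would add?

I would take out H516P and order the wild type. The central helix is straight in closed prefusion gB, just as it is after fusion. It kinks only in the open, primed state between them, so a proline traps that intermediate, and you would map an apex that has already come apart.

Keep your boundaries and tag, because the membrane-proximal region holds the fusion loops and a helix around residues 90–105 ties neighboring protomers together. Extract gently in DDM/CHS at pH 8. You can expect roughly four particles in five to be closed without any mutation.

That estimate rests on limited evidence, so measure it on your own grids. Set aside the postfusion rods, subclassify the remaining particles in three dimensions, and count each state. Refine the class with a sealed apex and straight, tightly bundled helices. Classes with a cracked top and kinked helix tips are primed.

If you later need a uniformly closed sample, add the S392C/A527C disulfide with no proline. It distorts the loop around 392, so keep wild type as your structural reference.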